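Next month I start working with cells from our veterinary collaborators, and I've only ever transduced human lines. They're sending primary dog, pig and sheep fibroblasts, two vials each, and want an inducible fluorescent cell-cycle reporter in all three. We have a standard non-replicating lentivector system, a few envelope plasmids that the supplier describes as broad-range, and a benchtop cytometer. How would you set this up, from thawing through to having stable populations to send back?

I'd use VSV-G for all three species, with an all-in-one doxycycline-inducible FUCCI vector carrying constitutive puromycin resistance. Check that your cytometer can excite both colours, and that your biosafety approval and shipping permits cover these cells.

Thaw one vial per species, keeping the other in reserve. Grow in DMEM with 10 to 15% tetracycline-free FBS, quarantine until mycoplasma tested, and freeze early stocks. Meanwhile, run puromycin kill curves from 0.5 to 8 µg/ml.

Human titres won't transfer reliably, partly because species differ in restriction after entry, so test a dilution series of constitutive GFP virus on each, alongside 293T. Transduce overnight at 30 to 50% confluence with 4 to 8 µg/ml polybrene and read at 72 hours. If one lags, concentrate the virus or spin at 800 g for 45 minutes. PiggyBac by electroporation is a good fallback.

Aim for about 30% transduction with the reporter, select from day three until untransduced controls die, and keep large pools, since cloning exhausts primary cells. Test doxycycline at 0 to 1,000 ng/ml for 48 hours. Human FUCCI degrons need validating in each species, so confirm the colours against DNA content or EdU, using subconfluent cells.

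Bank uninduced, test-thaw a vial, repeat the mycoplasma test, and ship frozen with passage-matched parentals and each pool's doxycycline dose.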